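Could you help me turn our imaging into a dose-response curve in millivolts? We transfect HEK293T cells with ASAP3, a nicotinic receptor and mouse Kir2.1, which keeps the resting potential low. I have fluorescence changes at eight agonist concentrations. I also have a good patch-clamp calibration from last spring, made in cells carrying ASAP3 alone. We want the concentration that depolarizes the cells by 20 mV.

Redo the calibration first. Kir2.1 alters ASAP3 itself, even without conducting, shifting its midpoint positive and potentially halving its response. Your old curve would probably understate depolarization and overstate the dose needed.

Clamp cells with your assay's Kir2.1 expression from −120 to +80 mV. Rescale that curve to their measured resting potential, then convert your fluorescence changes. Plot each cell's response against current density at −120 mV, because suppression grows with expression. If responses vary widely, repeat the assay with Kir2.2, after checking resting potential and calibrating again.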